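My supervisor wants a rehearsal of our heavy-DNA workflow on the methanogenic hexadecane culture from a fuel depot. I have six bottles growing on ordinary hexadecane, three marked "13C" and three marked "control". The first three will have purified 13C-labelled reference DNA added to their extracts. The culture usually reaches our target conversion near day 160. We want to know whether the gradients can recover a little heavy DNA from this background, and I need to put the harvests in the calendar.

Seeing "13C" on a hexadecane bottle makes me pause over the timing. Methanogenic cultures that must live on the uniformly labelled alkane can trail their controls by many weeks. If I were feeding that, I would harvest at matching conversion or, without monitoring, spread the labelled bottles over later dates.

But where does the isotope enter this job? It goes into a tube of extract after the cells have been lysed. During growth, all six bottles contain the same ordinary substrate on which the 160-day estimate was based. Nothing about the label can slow them, and giving three of them extra time would only introduce a difference in background DNA.

I am therefore entering one harvest, on day 160. I will check methane as usual, extract all six together, add the reference DNA to the designated three and run the gradients side by side. Then I will measure how much of the reference appears in the heavy fractions, using the unspiked extracts to show the background at those densities.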